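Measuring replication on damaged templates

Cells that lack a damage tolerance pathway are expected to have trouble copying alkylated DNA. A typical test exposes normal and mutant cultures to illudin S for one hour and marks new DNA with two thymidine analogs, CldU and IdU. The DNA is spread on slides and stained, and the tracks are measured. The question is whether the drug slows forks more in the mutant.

Most people would add IdU straight after treatment to keep the tracks close together. This can make a defective mutant look normal, because slowing develops for hours after washout, probably as the drug is activated and forms adducts.

Instead, give CldU for 30 minutes before treatment. After drug washout, **wait about three hours without drug or label**, then give IdU for 30 minutes. Divide median IdU length by median CldU length, and compare with identically timed vehicle controls. The colors need not touch. Evidence for the exact interval is limited, so pilot zero, one and three hours in new cell lines.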